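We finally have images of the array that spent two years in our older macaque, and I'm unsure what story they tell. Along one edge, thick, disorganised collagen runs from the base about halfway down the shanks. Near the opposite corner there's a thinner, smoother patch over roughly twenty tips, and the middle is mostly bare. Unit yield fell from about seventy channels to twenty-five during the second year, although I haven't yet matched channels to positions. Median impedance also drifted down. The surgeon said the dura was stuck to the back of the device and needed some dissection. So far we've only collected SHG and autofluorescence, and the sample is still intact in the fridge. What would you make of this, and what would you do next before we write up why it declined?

My best bet is that meningeal tissue grew under one edge and tilted or lifted the array, moving tips away from neurons. Thick collagen at the base and adherent dura both fit, although neither proves movement. The smoother patch could be normal pia pulled over the tips during removal, or meninges or capsule around tips that lay outside the cortex. SHG shows collagen in all of these. The bare middle may simply have left its tissue behind, and SHG does not show glial scar.

The other serious candidate is insulation failure, which lowers impedance and shunts signals. Falling impedance also occurs with tips sitting in fluid, so both processes may have contributed. Local gliosis and neuronal loss come third.

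Match channels to positions first, checking which face the pinout shows so you don't mirror it. Plot each channel's amplitude, impedance and date of last unit over the images. Losses spreading from the thick edge favour lifting, while losses beneath the thin patch fit tip encapsulation only if it was there before removal. Scattered losses with falling impedance favour insulation damage, and abrupt losses by bank suggest the connector or wiring. See where the twenty-five survivors sit, too.

If you have a pre-insertion photograph, trace any vessels in the thin patch and overlay them, mirroring the tip view. Matching paths indicate original pia, which should not count as fibrosis, though scar may coexist. Large spikes there in late sessions suggest the tips were in cortex and the pia moved at removal, while poor recordings leave that open. Without a match, report the patch's origin as undetermined.

Keep the array intact for now, in PBS with 0.02% azide if fixed, and fix it promptly if not. Take side views and measure tissue thickness across the base, looking for a wedge. Then stain with a nuclear dye, GFAP and Iba1 to help distinguish brain tissue from inflamed fibrous capsule. Only after imaging should you digest the tissue, measure saline impedance if the wiring allows, and use SEM to look for cracked insulation and lost tip metal, comparing failed with surviving electrodes. If cortex is available, track depth and NeuN staining would be especially valuable. Otherwise, check surgical photographs for tilt.

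If the map shows no pattern and SEM is inconclusive, report that declining yield was accompanied by probable fibrous encapsulation along one edge and falling impedance. With one array examined at one endpoint, lifting should remain a proposed mechanism.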